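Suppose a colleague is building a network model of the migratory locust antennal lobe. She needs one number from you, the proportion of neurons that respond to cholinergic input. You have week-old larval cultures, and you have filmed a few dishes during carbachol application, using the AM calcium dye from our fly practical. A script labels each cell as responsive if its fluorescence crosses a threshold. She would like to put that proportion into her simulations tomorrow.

Send that number now, and her model may contain far too many silent neurons. Your script cannot distinguish an unresponsive cell from one with no working dye in its cytosol. Locust neurons in culture rapidly lock away and throw out several common AM indicators, whatever those dyes do in flies. Lowering the threshold mostly admits noise.

So go back to the bench with Cal-520 AM, which these cells load well. Give them a 10-minute wash in L15 with 10 mM HEPES at pH 7.3, then 8 µM dye in that medium for 90 minutes at 30 °C. Run the fly dye beside it, because each indicator needs its own test. Watch for spots, and for fading in the dark.

Now force calcium in with the ionophore calcimycin, at 5 µM, early in some dishes and late in others. A trustworthy dye brightens strongly both times. Then repeat your experiment with calcimycin at the end. Count carbachol responders among cells that pass that check, and tell her how many failed it.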